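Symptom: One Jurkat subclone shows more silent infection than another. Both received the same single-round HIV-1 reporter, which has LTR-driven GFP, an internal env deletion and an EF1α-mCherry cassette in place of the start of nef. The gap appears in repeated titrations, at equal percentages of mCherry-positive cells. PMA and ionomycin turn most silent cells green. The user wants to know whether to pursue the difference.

A constitutive cassette can manufacture latency when it sits between the tat/rev coding exons and depletes Tat and Rev. This cassette is in nef, beyond both second exons, so that explanation does not apply. Higher inoculum also reduces latency, but total infection is already matched.

Keep the reporter and proceed. Divide mCherry-only cells by all mCherry-positive cells, report the difference, and investigate the subclones. Since placement effects are inconsistent across laboratories, check tat/rev RNA against the parent construct as part of ordinary reporter validation.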